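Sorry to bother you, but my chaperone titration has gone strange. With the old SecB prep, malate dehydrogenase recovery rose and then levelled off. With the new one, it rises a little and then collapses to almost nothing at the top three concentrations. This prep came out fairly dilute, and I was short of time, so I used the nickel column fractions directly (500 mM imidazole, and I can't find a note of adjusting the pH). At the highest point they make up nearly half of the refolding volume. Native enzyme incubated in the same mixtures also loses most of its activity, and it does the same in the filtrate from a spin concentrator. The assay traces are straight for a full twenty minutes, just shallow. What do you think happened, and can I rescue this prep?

The elution buffer is almost certainly responsible, since the protein-free filtrate also inactivates native enzyme. Your top point contains nearly 250 mM imidazole, which, if unadjusted, could push the pH to 9 or above. Imidazole itself, salt or leached nickel may contribute. The SecB is probably rescuable.

- Check the pH of a mock top-concentration mixture.
- Add 1 mM EDTA, then desalt or dialyse into refolding buffer at about pH 7.5.
- Concentrate, spin out any precipitate and remeasure the protein. Keep additions below about 10% of the reaction, matching buffer throughout.
- Confirm that native enzyme now survives, then repeat the titration, alongside old SecB if any remains.

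If native enzyme survives but refolding stays poor, make fresh SecB using pH-adjusted imidazole.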